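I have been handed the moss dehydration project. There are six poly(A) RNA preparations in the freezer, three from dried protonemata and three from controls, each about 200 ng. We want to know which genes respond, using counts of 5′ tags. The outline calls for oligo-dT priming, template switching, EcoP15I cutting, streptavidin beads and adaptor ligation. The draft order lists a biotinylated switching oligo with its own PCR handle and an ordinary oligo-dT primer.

I need to change that order so that both oligos carry 5′ biotin-TEG. Labeling just the switching oligo looks logical, since I only want 5′ ends, but a bare oligo-dT primer can put byproducts containing its own sequence into the library. The modification suppresses them.

Won't I then capture poly(A) ends too? I will, but they lack the switching oligo's handle and should not amplify exponentially. What counts is whether a fragment survives the whole procedure.

I'll use about 1.2 µM of each oligo, hydrolyze the RNA after reverse transcription, and keep biotin-TEG on both primers for the three cycles that make double-stranded cDNA. After digestion, capture and ligation, I'll amplify for about twelve cycles, gel-purify and sequence from the ligated adaptor.

The evidence for the benefit is thin and its size unknown, so I'll measure the fraction of unfiltered pilot reads containing the primer in either orientation. Before calculating tags per million mapped tags, I'll extend incomplete moss gene models over their tag peaks, stopping short of same-strand neighbors.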